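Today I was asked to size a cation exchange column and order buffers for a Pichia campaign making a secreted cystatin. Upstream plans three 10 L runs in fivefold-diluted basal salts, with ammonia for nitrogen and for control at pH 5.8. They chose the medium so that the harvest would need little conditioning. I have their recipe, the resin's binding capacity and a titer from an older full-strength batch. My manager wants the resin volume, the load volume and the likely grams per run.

In basal salts, the starting nitrogen reserve is set by how much phosphoric acid the ammonia has to neutralize. In mM, ammonium is roughly 1.1 × phosphoric acid − KOH + ammonium from added salts. My old titer therefore came from a culture starting near 350 mM, while these will start near 70, with a controller that watches only pH. Proteolysis in such lean medium can wipe out the product overnight, so I cannot forecast grams until the recipe is fixed.

I will ask upstream to add 5 to 6 g/L ammonium chloride before titrating with ammonia and inoculating. That buys about 100 mM, whereas reacting to a bad daily sample would recover nothing. The rest stays at 5.3 mL of 85% phosphoric acid, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate, 0.8 g KOH and 0.2 g calcium sulfate per liter, plus glycerol and trace salts. Substituting 6 to 7 g/L ammonium sulfate would need its own test.

My share of the cost is around 12 mS/cm of additional starting conductivity. I will order buffer for dilution or diafiltration, and request less supplement only after a side-by-side run shows that the protein survives.

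Support for this dose is thin and the starvation mechanism is unconfirmed, so run one becomes our pilot. Once glycerol feeding starts, I want ammonium readings and frozen supernatants every few hours, with an early top-up if depletion looms. The gels must be reducing, because disulfides can hold cut chains together. A band that comes and goes would reveal degradation that I might otherwise call weak expression.

We will harvest at the maximum of intact cystatin. Persistent breakdown despite ample ammonium would call for briefer induction and fewer cells. Going beyond about 55 g/L dry weight, a day of induction or a slow methanol strain means revisiting the dose, along with phosphate, potassium and magnesium.

Then intact titer times supernatant volume gives my grams, dividing by working capacity gives the resin volume, and harvest conductivity sets the dilution and load volume.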